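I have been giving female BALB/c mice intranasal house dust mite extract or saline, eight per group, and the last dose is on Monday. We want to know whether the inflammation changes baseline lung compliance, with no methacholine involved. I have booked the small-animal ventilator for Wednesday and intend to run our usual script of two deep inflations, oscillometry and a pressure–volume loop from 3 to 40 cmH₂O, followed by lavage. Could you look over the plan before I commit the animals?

Keep Wednesday, but add a full-range pressure–volume loop starting from degassed lungs, and make its compliance, C, your primary outcome. In this model, expect compliance to look only about 3% lower by oscillometry and 6% lower by your partial loop, while C is about 35% lower. Eight mice per group should be ample for C. The partial loop would need dozens, and oscillometry well over a hundred.

Reaching 40 cmH₂O is not enough. Degassing probably helps because every lung then starts with the same air volume, which a fixed starting pressure does not ensure. Your deep inflations may also hide abnormalities from oscillometry.

Check the timings and slope window below against your instrument's settings.

1. Run your usual script first, because degassing is terminal.
2. Under deep anesthesia, ventilate with pure oxygen for about five minutes. Occlude the airway for about five more so that the gas is absorbed.
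3. Inflate slowly to 40 cmH₂O. The volume delivered is total lung capacity (TLC).
4. Deflate to −10 cmH₂O. The air remaining is residual volume (RV), and vital capacity is TLC − RV.
5. Calculate C = ΔV/ΔP on the linear part of the deflation limb, around 3–7 cmH₂O, using one window for all mice.
6. Report the deflation volume at 10 cmH₂O as a percentage of TLC.
7. Check for leaks and incomplete degassing. Expect TLC to be about a quarter lower in exposed mice, and C to fall as lavage eosinophils rise.

Do not let the booking slip beyond Thursday, since the deficit roughly halves by day ten. These expectations come from one laboratory, so confirm them in your first cohort.

Name the maneuver beside every result, and never describe a null from your usual script as normal compliance. A lower C may reflect fluid in the airspaces, so it does not establish stiffening, remodeling or hyperresponsiveness.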